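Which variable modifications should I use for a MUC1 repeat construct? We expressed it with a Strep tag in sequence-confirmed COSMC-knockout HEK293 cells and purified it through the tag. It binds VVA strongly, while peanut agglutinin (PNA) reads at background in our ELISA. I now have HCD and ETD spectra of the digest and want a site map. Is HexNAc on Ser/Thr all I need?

Cells without COSMC can still make a little core 1 (Gal-GalNAc), and MS can see it in PNA-negative protein. COSMC is only the chaperone, so your cells retain the synthase gene, C1GALT1. A HexNAc-only search would leave any core 1 peptides unassigned and make your construct look too uniform.

Enter both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on Ser/Thr from the start. Let them share a peptide, and raise the modification limit to cover every site. You mention no sialidase, so if you see m/z 274.092 or 292.103, also add forms with NeuAc (+291.0954 Da each).

Support each core 1 hit with the m/z 366.140 oxonium ion and a precursor 162.0528 Da above its all-Tn counterpart. Assign positions from ETD, and call them ambiguous where fragments are missing.

Not every lab finds this residual glycan, so let those checks decide for your batch. If you ever need material free of core 1, express it in a C1GALT1 knockout and verify that product too.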